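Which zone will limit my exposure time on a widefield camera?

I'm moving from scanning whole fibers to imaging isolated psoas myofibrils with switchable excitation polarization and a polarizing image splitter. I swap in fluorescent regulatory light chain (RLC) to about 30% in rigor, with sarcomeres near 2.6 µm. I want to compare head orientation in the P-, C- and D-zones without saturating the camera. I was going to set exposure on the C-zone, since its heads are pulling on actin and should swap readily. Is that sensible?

Check saturation at the middle of the A-band, and check for adequate signal toward its ends. The P-zone is likely to be your brightest region.

With half-sarcomeres of 1.3 µm and thin filaments of 1.1 µm, the first 0.2 µm on each side of the M-line was free of overlap during exchange. Incoming protein seems to reach such open regions more easily, and this apparently beats any help from cross-bridge strain. Troponin C likewise favors the I-band. An isolated myofibril retains the crowded overlap lattice, and a camera sees whatever pattern exchange left behind.

Other groups' results vary, so take a pilot image. Measure your point spread function (PSF) with beads and fit total intensity twice, once with uniform label density ρ and once with separate zonal densities. Blur both models with the PSF and start with 10% nonspecific binding. Dim ends alone prove nothing, because blur produces them too.

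For orientation, derive the normalized order parameter P2 from your four polarization channels. Fit each zone through observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution, and confirm that both density models give similar answers.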